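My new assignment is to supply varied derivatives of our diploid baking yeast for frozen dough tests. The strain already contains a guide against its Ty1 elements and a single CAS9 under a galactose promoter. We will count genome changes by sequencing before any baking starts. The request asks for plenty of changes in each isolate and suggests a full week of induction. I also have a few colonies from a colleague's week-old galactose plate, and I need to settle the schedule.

A week would probably just cost me cells. Those that last have mostly shed CAS9, likely as a result of the cutting, so they stop changing after a few alterations. I'd expect about three apiece, leaving out aneuploidy, which a short exposure also delivers. I'll schedule three hours of galactose followed by glucose. My colleague's colonies stay in even if CAS9 is gone, because they were probably altered on the way to losing it. These expectations come from little data and may not fit baking strains, so I'll sequence several of each kind first.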